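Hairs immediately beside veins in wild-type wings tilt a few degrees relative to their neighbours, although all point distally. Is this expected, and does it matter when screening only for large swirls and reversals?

Yes, small tilts beside veins are normal, and they won't matter in a screen for large swirls and reversals. Veins are raised and their cells are packed differently, so nearby hairs can sit at slightly different angles, especially under a coverslip.

Score the intervein regions, ignoring the two or three cell rows beside each vein and the margin. A reasonable working threshold is a patch of hairs more than about 45 degrees from the wild-type direction at that position, seen in several flies.

Mount wings flat and the same side up, and keep a wild-type image beside the microscope. Focus on one surface at a time, since superimposed dorsal and ventral hairs can look disordered.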